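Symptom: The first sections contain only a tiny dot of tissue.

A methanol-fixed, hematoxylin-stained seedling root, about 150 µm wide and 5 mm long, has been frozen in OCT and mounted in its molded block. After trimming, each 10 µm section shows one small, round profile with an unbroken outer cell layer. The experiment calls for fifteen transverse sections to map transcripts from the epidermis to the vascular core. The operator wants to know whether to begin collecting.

The standard setup aligns the block face with the blade, and its weakness is that the specimen may have frozen at an angle to that face. This matters when a thin root is cut lengthwise. At these dimensions, less than 2° of tilt eliminates all full-length sections, and a short profile travels along the root from cut to cut. The fix in that case is to section a bed of plain OCT flat on the chuck and re-embed the root on it at the same chuck orientation.

Diagnosis: This experiment calls for transverse sections, so a dot is exactly what should appear. A slight lean still lets the blade cross every tissue layer, and the round outline is consistent with a nearly perpendicular cut. There is no fault for re-embedding to correct.

Action: Keep the block mounted and leave the head angle alone. Check under a microscope that you have reached the intended zone of the root, then collect the fifteen sections. Space them so that their OCT margins do not overlap, since overlap can weaken attachment.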